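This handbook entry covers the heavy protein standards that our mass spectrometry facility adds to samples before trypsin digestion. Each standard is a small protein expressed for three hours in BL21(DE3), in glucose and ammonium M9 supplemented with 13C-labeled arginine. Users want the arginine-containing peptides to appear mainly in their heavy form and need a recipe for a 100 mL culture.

1. Weigh out 10 mg of free arginine, or 12 mg of hydrochloride, for 100 mg/L. Budgeting only for biomass falls short despite feedback inhibition: incorporation is sigmoidal, low up to about 40 mg/L and above 85% at 80–120 mg/L.
2. If label is scarce, shrink the culture, because lowering the concentration costs disproportionate enrichment.
3. Add it at an OD600 of 0.6, allowing 30 minutes for uptake before induction.
4. Digest the standard alone and calculate heavy/(heavy + light) for single-arginine peptides. Labs report mixed results, so verify each batch.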